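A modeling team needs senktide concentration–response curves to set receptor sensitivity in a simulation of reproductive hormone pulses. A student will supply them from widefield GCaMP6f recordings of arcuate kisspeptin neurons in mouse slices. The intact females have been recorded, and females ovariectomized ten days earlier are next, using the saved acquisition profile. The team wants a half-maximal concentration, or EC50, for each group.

**What could distort the fitted EC50?**

The camera could reach its ceiling before the cells reach theirs. Ovariectomy can leave these neurons several times brighter at rest, even though the promoter is constitutive, indicator protein looks similar and baseline events are no more frequent. Clipping creates an early plateau, lowering the apparent EC50 and building false sensitivity into the simulation.

**What should the student do before continuing?**

She should pilot the top concentration in both groups and examine raw pixels for saturation. This also tests an effect whose magnitude remains poorly established. If one profile cannot serve both, she should preserve exposure and gain and equalize baseline histograms through illumination, starting with the 90th percentile under about 30% of the detector's range. She should then document delivered power and recheck peaks and bleaching.

**What should the modelers receive?**

They should receive curves fitted to unclipped (F − F0)/F0 values, with F0 taken at rest. She should explain that larger baselines reduce normalized amplitudes, so curve heights do not directly measure absolute calcium rises.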